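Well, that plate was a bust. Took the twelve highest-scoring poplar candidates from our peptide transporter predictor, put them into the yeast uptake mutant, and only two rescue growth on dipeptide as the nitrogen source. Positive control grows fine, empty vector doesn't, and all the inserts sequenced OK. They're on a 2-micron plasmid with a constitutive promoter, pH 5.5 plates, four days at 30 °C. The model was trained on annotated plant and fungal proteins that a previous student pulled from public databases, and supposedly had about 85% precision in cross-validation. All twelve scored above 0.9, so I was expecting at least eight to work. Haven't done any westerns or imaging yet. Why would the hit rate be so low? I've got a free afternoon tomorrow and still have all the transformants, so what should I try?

My best bet is that the model recognizes the family rather than the substrate. Many plant NPF/PTR proteins are annotated as peptide transporters by similarity but carry nitrate, hormones or glucosinolates. Cross-validation would reward those labels, especially if homologues were split across folds.

Next likeliest is that some never reach the yeast plasma membrane (Arabidopsis PTR2, PTR4 and PTR6 are tonoplast proteins in plants), followed by the wrong dipeptide or pH.

Tomorrow I'd do this:

- Spend an hour building a tree of your twelve with characterized Arabidopsis NPFs and OPTs, and check the evidence behind their nearest training examples. If the two hits sit with PTR1 and PTR5 in NPF8 and the failures elsewhere, suspect the labels. Failures within NPF8 point more to targeting or expression.
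- Spot washed tenfold dilutions on two or three dipeptides, such as Ala-Leu and Leu-Leu, at 1 and 10 mM, pH 5.0 and 6.0. Include both controls, plus an ammonium plate to reveal toxic constructs.
- Reincubate the original plates to day seven to ten, watching the empty vector.

If the labels look responsible, retrain on experimentally confirmed substrates with nonpeptide NPFs as negatives. For plausible candidates that stay negative, make GFP fusions alongside a working clone, since a western won't show location. Try a low-copy vector for any stuck in the ER.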